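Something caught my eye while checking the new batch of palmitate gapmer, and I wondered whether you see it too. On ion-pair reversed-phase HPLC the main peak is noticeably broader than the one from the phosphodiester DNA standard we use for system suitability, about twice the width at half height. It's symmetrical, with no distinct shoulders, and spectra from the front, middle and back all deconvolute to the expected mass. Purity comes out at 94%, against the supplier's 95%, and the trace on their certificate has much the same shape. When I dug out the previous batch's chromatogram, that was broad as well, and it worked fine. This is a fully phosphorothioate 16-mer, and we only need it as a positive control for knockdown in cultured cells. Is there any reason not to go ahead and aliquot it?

No, go ahead and aliquot it. That broad, symmetrical peak is what you'd expect from a fully phosphorothioate oligo. Each of the 15 linkages is chiral, giving up to 32,768 diastereomers with identical mass and slightly different retention times. Your phosphodiester standard has no such mixture, so it runs sharper.

Your checks fit that explanation well. The mass is the same across the peak, the certificate and the previous working batch show the same shape, and 94% versus 95% is within ordinary differences in method and integration. That purity is fine for a positive control in cells.

Dissolve it in sterile nuclease-free water or PBS at around 100 to 200 µM and take the concentration from A260, since the powder weight includes water and salt. Use low-binding tubes, because the palmitate encourages sticking, and store small aliquots at -20 °C. Mix well after thawing and make working dilutions fresh. Keep today's chromatogram as the reference for the next batch.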